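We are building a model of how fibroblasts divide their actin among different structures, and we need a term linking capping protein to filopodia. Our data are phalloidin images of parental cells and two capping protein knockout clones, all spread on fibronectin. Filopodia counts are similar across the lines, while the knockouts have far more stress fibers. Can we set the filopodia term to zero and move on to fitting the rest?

Every count comes from fibronectin, where these knockouts can hide their filopodia.

A filopodium appears only when growing actin overcomes the membrane's resistance. Losing capping protein frees filaments to elongate, but on fibronectin it also produces more and larger adhesions. Strong adhesion may tighten the membrane enough to block protrusion, although that explanation is untested.

The mean count N therefore depends on both genotype and surface s, and so does your term:

D(s) = N(knockout, s) − N(parental, s).

You have only D(fibronectin), which can be zero while D(glass) is positive. More fibronectin images cannot settle this.

Plate all three lines sparsely on bare glass, poly-L-lysine and fibronectin, with matched serum and fixation time. Parental cells belong on each surface because they respond to it too. For each clone and weakly adhesive surface, calculate:

M = D(weak) − D(fibronectin).

Positive values of both D(weak) and M indicate masking, provided time-lapse imaging shows growing filopodia rather than retraction fibers. The size of M is not established, so estimate it yourself and fit a separate term for each substrate.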